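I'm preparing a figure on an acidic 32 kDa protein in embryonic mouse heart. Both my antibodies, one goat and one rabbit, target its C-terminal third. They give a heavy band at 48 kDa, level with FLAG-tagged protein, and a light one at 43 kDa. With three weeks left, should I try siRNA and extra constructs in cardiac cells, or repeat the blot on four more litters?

Different host animals don't change the fact that your antibodies were shown the same piece of protein. Measurements that share a way of failing will reproduce a mistake as faithfully as a truth. In chromatin mapping, a second antibody-based survey tends to miss the same binding sites as the first, possibly because the same machinery obstructs both.

Your common element is the C-terminal third. If another heart protein resembles it, four more litters will only make the wrong label more convincing.

Use the cells. Your heavy band could be a shared off-target, and FLAG can retard migration beyond its mass, so the light band remains a serious candidate. Run tagged, untagged and empty-vector transfections next to heart lysate. Verify the knockdown, load equally, and examine each band with both antibodies plus an N-terminal one. Label the band that drops with all three and fits the untagged product. If neither qualifies, give apparent sizes and leave their identities open.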